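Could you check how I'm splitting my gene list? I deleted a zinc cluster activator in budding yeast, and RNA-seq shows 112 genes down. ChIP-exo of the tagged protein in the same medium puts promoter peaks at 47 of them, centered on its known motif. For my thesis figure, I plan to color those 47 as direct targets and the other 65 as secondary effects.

Coloring all 65 as secondary could mislabel real targets. ChIP can overlook occupied sites, sometimes about a third, often near transcription starts. That estimate rests on one yeast factor, so check how many established targets you recover.

Scan all 65 promoters for the motif, including just downstream of the start. Consult another good ChIP dataset, which may recover many misses, although two negatives cannot exclude binding. Color peakless genes with proximal motifs "possibly direct" until tested without crosslinking or antibodies, for example by UV footprinting. Reserve "likely indirect" for genes lacking both motif and peak.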